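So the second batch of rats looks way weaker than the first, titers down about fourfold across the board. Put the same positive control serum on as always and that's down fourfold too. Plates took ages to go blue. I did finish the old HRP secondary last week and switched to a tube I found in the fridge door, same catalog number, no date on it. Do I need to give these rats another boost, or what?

No, hold off on the boost. Your positive control fell by the same fourfold, so the rats have very likely responded just as well as the first batch. With the slow color, that points to the undated secondary, which has probably lost HRP activity in the fridge door.

Get a fresh vial, or borrow one known to work, and run it beside the suspect tube on one plate, using the control and a couple of sera from each batch. If the control comes back to its usual titer, bin the old tube and rerun the second batch. I wouldn't just multiply the existing numbers by four. A new lot may need a quick titration, say 1:2,500 to 1:20,000.

If both secondaries look weak, try fresh TMB at room temperature and make sure no azide has got into the conjugate diluent, since it inhibits HRP. After that, coat new plates with a fresh antigen aliquot. A boost is only worth considering if the control recovers and the rats stay low.

When the new conjugate arrives, date it and store it in small aliquots as the datasheet directs, which often means 50% glycerol at minus 20.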